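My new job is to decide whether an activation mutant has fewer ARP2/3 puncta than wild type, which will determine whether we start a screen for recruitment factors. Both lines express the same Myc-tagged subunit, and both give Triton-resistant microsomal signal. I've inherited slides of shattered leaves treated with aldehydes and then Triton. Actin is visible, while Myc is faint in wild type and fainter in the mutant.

The faint wild type bothers me. Actin labeling means antibodies got inside, so the complex may have leaked out during processing. The microsome result can't reassure me, because ARP2/3 can pass that test and still escape from aldehyde-fixed cells. We could end up screening for a difference in washout.

Saponin is tempting, but I have no evidence that it would help. I need to lock the protein down with MBS before the aldehydes arrive.

My base will be 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂ at pH 6.9, plus 0.05% Triton. Both genotypes get 20 minutes with freshly diluted 400 µM MBS, then an hour with 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde. I'll wash and shatter them before their hour in 0.1% Triton.

The case for MBS is only qualitative, so I'll include untagged leaves and leaves without crosslinker, all imaged alike. Actin can also preserve poorly in an activation mutant. I'll count puncta and advise on the screen only if preservation is comparable.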